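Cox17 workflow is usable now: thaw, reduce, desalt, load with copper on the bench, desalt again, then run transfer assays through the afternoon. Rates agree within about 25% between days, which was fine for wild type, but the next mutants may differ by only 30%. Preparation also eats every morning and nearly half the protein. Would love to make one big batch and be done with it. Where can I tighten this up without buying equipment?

Make the big batch, but freeze it as reduced apoprotein in single-use aliquots and add copper on the day. Your scatter probably comes from variable oxidation and copper occupancy, and your losses from the two desalts.

- Reduce and desalt once. Keep your current reduction conditions, since harsher ones can open the structural disulfides and change copper stoichiometry. Work at 0.2 to 0.5 mM protein if solubility allows, as dilute samples recover poorly.
- Elute into degassed buffer, such as 50 mM HEPES, 150 mM NaCl and 10% glycerol at pH 7.2. Snap-freeze immediately and store at −80 °C.
- Drop the second desalt. For the single-copper form, add about 0.9 equivalents of Cu(I) from a fresh acetonitrile stock, keeping the solvent below 2% and the tube capped. Check once that rates match those of desalted material, because stray copper can load the acceptor directly.
- Fix the timing. Load a fresh aliquot 10 to 15 minutes before each set of runs, so nothing ages through the afternoon.
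- Check each batch. Measure thiols with DTNB before loading and copper with BCS on a desalted sample afterwards, since a poorly loaded mutant can look like a slow one. Copper in air can oxidize free cysteines, which a copper reading can miss, so once per variant recount thiols after loading. Remove the copper with excess BCS and a desalt first, and compare with apoprotein treated the same way. If thiols fall, exclude air more strictly and use a fresh aliquot, as reduction may not restore them.

Before committing the whole prep, compare fresh protein with aliquots frozen overnight and for a week. Freeze some loaded, desalted protein alongside them. If it keeps its copper, its thiols and its rate, you can store the batch that way and skip daily loading too. If neither survives, prepare fresh protein with just the first desalt.

For the mutants, run wild type every day, alternate the samples, use one acceptor batch and report ratios to that day's wild type. This cancels shared daily drift and may help more than anything else. If the ratios scatter by 10 to 15%, four or five independently loaded pairs should resolve a 30% difference, whereas unpaired measurements with a 25% SD would need about a dozen each. Confirm any hit with a second purification.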